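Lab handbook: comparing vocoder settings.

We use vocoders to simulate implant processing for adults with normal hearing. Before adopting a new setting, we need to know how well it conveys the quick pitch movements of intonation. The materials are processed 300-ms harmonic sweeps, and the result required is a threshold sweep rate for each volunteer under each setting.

1. Draw a base of 100–150 Hz per trial, and synthesize both directions between base and base × 2^(rate × duration). This equates their pitch range.
2. Present one at random, then both in shuffled order, and ask which departed from the first. Avoid single-sweep "up or down?" questions, because adults lean heavily on height despite roving and may label steep, high falls as rises.
3. Limit level variation to ±3 dB, since conspicuous loudness attracts choices.
4. Give practice at 11 octaves/s, then interleave doubling rates from 0.17 to 11, ten times per direction. These values have limited support, from work with children, so check that they bracket each volunteer's transition.
5. Fit a Weibull function of log rate per target direction, with generous lapse limits, because degraded pitch may never yield perfect scores.
6. Convert both fitted accuracies to z scores and report the rate where their sum is 0.77. Higher criteria become unstable near a plateau. Mark curves that never get there as unmeasurable.
7. Plot accuracy against base frequency by direction, because opposite slopes expose any remaining reliance on height.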